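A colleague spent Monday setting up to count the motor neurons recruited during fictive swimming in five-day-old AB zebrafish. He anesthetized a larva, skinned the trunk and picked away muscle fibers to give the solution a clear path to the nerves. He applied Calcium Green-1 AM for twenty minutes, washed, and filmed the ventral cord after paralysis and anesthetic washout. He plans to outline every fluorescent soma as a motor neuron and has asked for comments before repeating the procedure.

He should repeat it with the muscle left in place. Skinning both flanks and bathing them for a whole hour in roughly 40 µM dye, in darkness, should label most local motor neurons and few other cells. Their axons appear to collect the dye, so picking out fibers may break the supply route and expose interneurons, while twenty minutes may underload the somata. His present outlines therefore have uncertain identities. These risks are reasoned rather than measured, and he can test his preparation with Rhod-2 AM in a motor neuron GFP line.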